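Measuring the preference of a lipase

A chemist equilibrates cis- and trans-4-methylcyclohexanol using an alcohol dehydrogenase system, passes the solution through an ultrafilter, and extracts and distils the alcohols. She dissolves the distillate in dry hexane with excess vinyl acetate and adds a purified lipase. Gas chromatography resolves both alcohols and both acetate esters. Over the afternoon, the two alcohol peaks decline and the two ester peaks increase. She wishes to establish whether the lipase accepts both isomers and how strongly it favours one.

Whenever a reversible enzyme has been used to prepare a substrate mixture, consider whether it could still be working during the assay. Ultrafiltration alone can leave enough activity to replenish one isomer from another, so that a strictly selective test enzyme appears to consume both. In those circumstances, the filtrate must be challenged with fresh starting isomer, and specificity assigned from products formed without interconversion.

Here, however, the alcohols were distilled. Neither the dehydrogenase nor its cofactor is volatile, and these alcohols do not interconvert spontaneously or through lipase action. No search for residual activity is needed, and the ordinary competition analysis applies.

1. Calibrate the detector response for each alcohol and ester against an inert internal standard, such as dodecane.

2. Measure the initial concentrations of the cis and trans alcohols, C₀ and T₀. Keep a parallel vial without lipase to account for evaporation and uncatalysed reaction.

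3. Withdraw samples at intervals, including early ones, and stop each reaction promptly by filtering off the suspended lipase. Measure the remaining concentrations, C and T.

4. Identify the esters with standards, and confirm that the loss of each alcohol matches the gain in its ester after allowing for the control. Each isomer that meets this condition is a substrate.

5. Calculate the ratio of specificity constants, trans over cis, as ln(T/T₀)/ln(C/C₀). This expression requires an effectively irreversible reaction, which vinyl acetate provides because the released vinyl alcohol becomes acetaldehyde.

6. Combine the time points by plotting ln(T/T₀) against ln(C/C₀) and fitting a line through the origin. Omit samples in which either alcohol is too scarce to quantify, and estimate uncertainty from independent reactions.

The chemist can report the slope as the lipase's preference, together with the solvent and temperature. In this experiment, falling alcohol peaks with matching esters do establish that both isomers are accepted.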